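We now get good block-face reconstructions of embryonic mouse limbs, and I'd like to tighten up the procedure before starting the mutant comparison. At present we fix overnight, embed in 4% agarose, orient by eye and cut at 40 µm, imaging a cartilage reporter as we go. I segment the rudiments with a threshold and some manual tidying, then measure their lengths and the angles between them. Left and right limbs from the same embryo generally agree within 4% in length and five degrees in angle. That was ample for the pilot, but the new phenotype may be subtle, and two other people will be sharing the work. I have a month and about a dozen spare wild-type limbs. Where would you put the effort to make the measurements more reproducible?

I'd put most of the effort into segmentation and landmark definitions, since thresholding and manual tidying are where three people are likeliest to diverge. First check that cheaply by having everyone measure the same six existing volumes twice, blinded. If the spread approaches your 4% and five degrees, analysis is the main limit. If it is much smaller, look to preparation and imaging, remembering that some left-right difference is real.

I'd spend the month like this:

- In week one, run that comparison and script the analysis. Set thresholds by a fixed rule relative to each rudiment's brightness, define endpoints and permitted edits with example pictures, and measure in 3D. Fitted long axes usually give steadier angles than clicked points, while centrelines suit curved rudiments.
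- In week two, standardise preparation on four limbs. Keep fixation time and temperature, dissection level and agarose temperature constant, and use a mould with an orientation guide. Joint posture is largely set at fixation, so fix future limbs still attached to the trunk.
- In week three, share the other eight among all three people, splitting any left-right pairs between operators. Agreement as good as your own means the procedure transfers.
- In week four, correct the largest remaining error, freeze the protocol and estimate sample size from the variation between embryos.

Check your z sampling too. If you take one image per 40 µm cut, a single step is 4% of a 1 mm rudiment. Add optical planes every 10 µm if you can, or lay the long axes in the imaging plane.

Even a smooth stack can drift sideways with depth, skewing angles by several degrees depending on how the limb lies. Your instrument may not do this, so test it by embedding the week two limbs with fluorescent agarose beads wide enough to span several cuts. Each sphere's centre should stay put between planes. If they shift together, solve for the plane offsets from those centres, subtract them before measuring and keep beads in the protocol.

For the comparison, use littermate controls, blind the genotypes and balance them across operators and batches. Record an independent measure of stage, because a slight delay can mimic shortening. Average left and right so that the embryo is your unit, and account for litter. If operators still disagree, share the cutting and let one person do all the segmentation.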